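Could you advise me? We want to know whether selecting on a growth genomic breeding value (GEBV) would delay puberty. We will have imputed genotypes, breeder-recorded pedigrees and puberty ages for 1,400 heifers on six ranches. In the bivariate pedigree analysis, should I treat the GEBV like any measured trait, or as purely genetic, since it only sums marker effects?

Your second option settles a quantity in advance, and a fit pays for a mistaken constraint by shifting whatever remains adjustable. In magnetic resonance studies of binding, forcing free and bound protein signals to decay equally fast can give a good fit with much too weak an affinity.

Your adjustable quantity is the genetic correlation. In theory, GEBV noise labelled as genetic pulls it toward zero, hiding a fertility cost, while an ignored positive residual covariance could suggest a false one.

Take the first option. A GEBV's heritability ought to be one, but estimates from data like yours reach down to about 0.4, probably because of imputation and parentage errors. Estimate its residual variance, starting at 5% or more of its total variance. As the same heifers supply both observations, estimate the residual covariance too. Keep the purely genetic fit as a sensitivity check.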